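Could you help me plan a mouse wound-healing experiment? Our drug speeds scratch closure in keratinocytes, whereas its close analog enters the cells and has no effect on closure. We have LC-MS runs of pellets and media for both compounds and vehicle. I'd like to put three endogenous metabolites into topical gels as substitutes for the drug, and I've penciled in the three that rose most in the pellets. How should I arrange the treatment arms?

Reselect those three before committing animals. Your best candidates change with the drug, relative to both vehicle and analog, and stay put under the analog. Size and direction are secondary, since something the keratinocytes release may drop in the pellet and still work when applied.

Extract every candidate's signal from the raw media runs with the intensity cutoff off, because dilution can hide it. Move it up if it rises there, but don't reject it for being invisible. A drop could also mean reduced synthesis, and this ranking is lightly tested, so assign arms only after dose-ranging scratch and viability assays.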